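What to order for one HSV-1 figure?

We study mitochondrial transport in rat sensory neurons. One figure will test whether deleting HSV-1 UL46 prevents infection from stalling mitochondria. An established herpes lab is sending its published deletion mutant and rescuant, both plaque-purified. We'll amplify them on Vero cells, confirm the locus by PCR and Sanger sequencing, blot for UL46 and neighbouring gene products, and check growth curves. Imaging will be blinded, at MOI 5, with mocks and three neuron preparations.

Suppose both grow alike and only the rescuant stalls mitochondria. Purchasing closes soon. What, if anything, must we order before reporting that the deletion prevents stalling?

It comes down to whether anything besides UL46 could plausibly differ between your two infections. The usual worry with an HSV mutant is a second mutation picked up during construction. The rescuant is meant to answer that by carrying the same passengers, but can you assume that of the tubes being sent? Each plaque pick can fix different variants, passage adds more, and stocks can be confused over the years. Reasoning only shows that a mismatch is possible. Its size had to be measured experimentally: even an established lab's pair can have the right target alleles and a dozen or more protein-altering differences elsewhere. How common that is remains unclear.

Your checks could all pass with such a pair. The locus tests don't look elsewhere, mismatched viruses can grow alike, and every neuron preparation receives the same two stocks. There is therefore a real risk of attributing another mutation's effect to UL46.

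Order whole-genome sequencing of the two stocks you will put on the neurons. If they match outside the deletion, make your claim. If they don't, the observation stands, but attributing it should wait for a pair rebuilt from one clone and resequenced.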